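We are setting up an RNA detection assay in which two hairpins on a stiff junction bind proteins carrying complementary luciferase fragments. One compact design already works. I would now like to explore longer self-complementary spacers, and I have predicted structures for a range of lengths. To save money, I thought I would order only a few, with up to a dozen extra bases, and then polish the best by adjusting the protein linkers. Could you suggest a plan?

Spend the budget on a wider range, because a dozen extra bases will probably end your series near its darkest point.

Use your predicted structures to count the base pairs gained over the working design. A self-complementary spacer gains about one for every two nucleotides. Each pair adds roughly 33 degrees of twist and 0.28 nm of length, so twelve bases give only about 200 degrees.

Order additions of 4, 8, 12, 18 and 22 nucleotides. Expect little light around 8 to 12, where one hairpin has turned away, and a partial comeback around 18 to 22, where it has come around again. Poor orientation can erase the signal, whereas added distance at a good angle usually just lowers it. These positions are inferred from one scaffold family, so treat them as starting guesses and check dark constructs for misfolding.

Titrate the RNA, then compare equal amounts against reporter alone. Try both hairpin orders next. Leave the linkers until last, since lengthening them is unlikely to rescue a dark design or change which spacer wins.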